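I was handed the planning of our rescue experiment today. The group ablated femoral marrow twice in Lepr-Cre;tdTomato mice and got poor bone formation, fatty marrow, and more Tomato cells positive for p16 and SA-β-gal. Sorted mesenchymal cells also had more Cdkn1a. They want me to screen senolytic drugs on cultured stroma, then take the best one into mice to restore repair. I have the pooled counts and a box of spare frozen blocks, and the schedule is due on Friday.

Before choosing any drug, I need to stain those blocks for perilipin and LepR alongside each senescence marker and find out which cells we would be trying to clear. Repeated injury drives stroma into fat, and the resulting adipocytes keep Tomato. With their flat nuclei and thin rims, they could easily have entered our counts as stroma. They are the likely source of the signal, in which case I would be screening on the wrong cell.

Does the Cdkn1a result reassure me? It doesn't, because that fraction is mixed and lost most mature adipocytes during preparation. Its transcripts can rise even while the staining sits mostly in fat.

So I'll collect z-stacks and trace each positive nucleus to its owner, using neighboring sections if I run out of channels. Each Tomato cell goes down as an adipocyte, as LepR-positive stroma without perilipin, or as something else. For every mouse and class, I'll record the total, N, and the positives, P, per marrow area. P over the sum of P tells me who carries the signal, and P/N tells me how often that class is positive.

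Then I'll compare N and P/N with controls, keeping the sexes apart because females may gain more fat. If adipocytes multiply at a steady rate of positivity, I have a composition change. I need at least a higher stromal rate to justify the screen as proposed. If we can get p16-creER reporter mice, I'll check the assignment in a separate cohort, with tamoxifen two days before harvest and the same two identity stains.

My expectation rests on thin evidence from one model, and a senescent stromal minority remains possible. Nor would positive adipocytes prove that they are functionally senescent or block repair. I'll schedule colony and osteogenesis assays regardless, since stroma can fail without these markers.

Friday's plan will say that markers rose in Lepr-lineage cells, probably adipocytes, and that the screen awaits the co-stain.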